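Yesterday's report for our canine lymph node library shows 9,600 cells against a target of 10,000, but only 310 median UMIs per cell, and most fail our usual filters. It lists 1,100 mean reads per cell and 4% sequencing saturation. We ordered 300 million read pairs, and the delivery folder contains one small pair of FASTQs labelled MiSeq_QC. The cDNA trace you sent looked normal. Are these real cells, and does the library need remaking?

They are very probably real cells, and nothing here suggests remaking the library. You appear to have only the shallow MiSeq QC run: 9,600 cells at 1,100 reads each is about 10.6 million reads, or 3.5% of your order. A median of 310 UMIs is reasonable at that depth, and 4% saturation means nearly every usable read is still finding a new molecule. Recovery near target and the normal cDNA trace also fit a good library.

1. Ask the sequencing facility whether the full run is still queued or was delivered elsewhere, quoting the filenames and the 300 million pairs ordered. Check whether they are waiting for your approval of the QC.

2. Meanwhile, check the metrics that depend little on depth. Look for valid barcodes above 75%, reads in cells above roughly 70%, and good mapping to the dog genome. Low transcriptome mapping despite good genome mapping often reflects the annotation, which you can address while waiting.

3. Rerun Cell Ranger on the full data before applying your filters. Expect about 31,000 reads per cell and median UMIs probably in the low thousands, with a small shift in the cell count.

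I'd only reconsider the library if UMIs stayed in the hundreds at full depth with high saturation.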